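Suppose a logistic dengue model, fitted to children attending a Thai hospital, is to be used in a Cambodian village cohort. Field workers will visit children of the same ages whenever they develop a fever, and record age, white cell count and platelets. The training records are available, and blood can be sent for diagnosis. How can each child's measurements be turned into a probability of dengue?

Each febrile child either has dengue or does not, and their measurements come from the corresponding distribution. Let L be the ratio of those measurements' likelihoods in cases and non-cases. Bayes' rule says that posterior odds equal L times prior odds. Writing logit(x) = ln[x/(1 − x)], a calibrated model with training prevalence t gives:

logit(p) = ln L + logit(t)

If L is unchanged in the villages, where prevalence is π, the local probability q satisfies:

logit(q) = ln L + logit(π)

Subtracting gives:

logit(q) = logit(p) + logit(π) − logit(t)

Everything now depends on π. Expectation-maximisation infers it from the predictions, but in such Southeast Asian transfers it typically overshoots by about a fifth of the true value. The average prediction is less biased, yet unreliable at any one site. Take π from confirmed diagnoses across the whole febrile cohort.

The derivation assumes an unchanged L, so check the result on at least 100 consecutive diagnosed children. Cross-validate, estimating π without the held-out children, and compare calibration and deviance (−2 × log-likelihood). Keep the adjustment if deviance falls.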